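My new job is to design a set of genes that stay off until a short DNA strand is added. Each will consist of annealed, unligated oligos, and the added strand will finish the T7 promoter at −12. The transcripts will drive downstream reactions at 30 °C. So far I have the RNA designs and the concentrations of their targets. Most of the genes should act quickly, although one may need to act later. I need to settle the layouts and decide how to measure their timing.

I should keep the non-template strand continuous in every gene that needs to be fast. With the nick at −12 on the template strand, the promoter works almost as well as an intact one. With it on the non-template strand, I should budget about twice the response time. The two layouts have the same promoter sequence, so it would be easy to treat them as interchangeable, or to pick the wrong one by sparing the strand that gets read.

Each fast gene takes three pieces. The first is a non-template strand containing an upstream docking arm, the full promoter and the transcribed sequence. The second is a template strand that covers the transcribed sequence and reaches −12 with its 3′ end. The third is the activator, which contributes the rest of the template-side promoter and binds the arm stably. I will supply it at no less than the gene concentration.

For the late gene, I will leave the template whole and divide the non-template strand. That gives me a selective delay, which lowering the shared polymerase cannot do.

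To validate the designs, I will hold the transcript and enzyme batch constant across both placements, an intact promoter and samples lacking activator. I will titrate DNA to about 100 nM and enzyme across 1–4 U/µL, logging when each response starts and when it reaches halfway. I expect the non-template penalty to persist at lower concentrations, and will not take it alone as a sign of bad annealing.

Where excess inhibitor must be consumed first, my estimate is half-response time = lag + (free inhibitor + half the target concentration) / RNA production rate. It requires constant production and rapid one-to-one binding. Direct reporters call for initial slopes, since overnight saturation erases differences.

Support for the exact factor is thin, and I cannot assume the template nick is entirely free. Any other nick position, temperature, promoter variant or polymerase means measuring again.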